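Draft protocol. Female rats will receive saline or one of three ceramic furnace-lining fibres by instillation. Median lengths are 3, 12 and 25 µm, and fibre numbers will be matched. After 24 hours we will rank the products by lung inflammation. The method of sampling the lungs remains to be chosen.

Comments. The customary choice, lavage, samples only what comes loose. When treatment also alters what comes loose, recovery can decide the ranking. Mouse brains with diffuse amyloid plaques can rank highest for soluble aggregates after a moderate spin and lowest after a hard one, probably because it removes plaque fragments.

Here the longest fibre might congest the lung, retain cells and seem safer. In mice, lavage granulocyte counts can understate long mineral fibres enough to reverse a ranking. Suspect this in rats, and check:

1. Allocate separate lavage and histology animals per group, both for 24 hours.
2. Score coded sections of every unlavaged lobe for infiltrates and thickening.
3. Rank on both readouts, marking severe lesions with modest counts as unresolved.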